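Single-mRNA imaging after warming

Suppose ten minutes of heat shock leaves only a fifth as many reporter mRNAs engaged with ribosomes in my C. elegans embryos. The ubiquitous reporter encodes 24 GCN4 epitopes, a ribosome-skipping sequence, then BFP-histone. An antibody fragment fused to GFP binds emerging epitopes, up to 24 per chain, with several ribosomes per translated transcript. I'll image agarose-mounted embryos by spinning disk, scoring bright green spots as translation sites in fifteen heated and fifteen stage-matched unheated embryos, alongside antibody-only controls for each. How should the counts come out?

I first need to know whether a bright spot really means translation. A finished epitope chain carries at most 24 GFPs, whereas a transcript with five to ten ribosomes, some partway through the array, carries roughly 80 to 170. Ribosome skipping releases the array from the histone, so it should diffuse at a few square micrometres per second and blur over about a micrometre in a 100 ms exposure. Polysomes are both brighter and slower, so I can threshold out single proteins. Aggregates could pass that threshold, and an unchanging background equal to a quarter of the true control count would turn 20% into 36%. However, the antibody-only embryos will reveal heat-induced antibody clumping. They cannot exclude epitope-dependent clumps, but the array is normally soluble, and I see no particular reason to expect that many after brief heating.

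Could the antibody run out? At a rough 100 nM in a 25 pL embryo, I have 1.5 million molecules, enough for about 60,000 chains. A hundred transcripts each making two chains a minute would take five hours to consume that, ignoring replacement. Depletion could therefore matter in older or strongly expressing embryos, but ten minutes of reduced synthesis barely changes the pool between stage-matched groups.

Then I compare the clocks. Roughly 1,000 codons at three to five per second take three to six minutes, so run-off fits within the heat shock, and released chains disperse in seconds. Recovery probably takes tens of minutes, against a few minutes for prompt mounting.

I therefore expect heated embryos to show about a fifth as many bright spots, for example 10 against 50 in the same imaged volume, with almost none in either antibody-only group. Diffuse green signal and previously made nuclear BFP should persist. I would image promptly with one fixed threshold, recognising that lightly loaded surviving transcripts could push the count slightly lower.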